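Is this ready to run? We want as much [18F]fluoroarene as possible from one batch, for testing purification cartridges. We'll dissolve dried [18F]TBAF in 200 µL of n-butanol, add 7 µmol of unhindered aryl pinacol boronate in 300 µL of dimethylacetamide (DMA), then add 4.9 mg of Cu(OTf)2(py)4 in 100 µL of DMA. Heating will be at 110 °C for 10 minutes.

Best answer: Many people would fear that an alcohol will deactivate the fluoride, but your 1:2 ratio of butanol to DMA actually helps this reaction.

I'd look at the fact that your mediator goes in last. A reagent added last meets all its partners simultaneously, so any useful preliminary reaction with just one of them gets no head start.

For you, that preliminary reaction is probably copper binding fluoride, which is thought to ease the later transfer of the aryl group from boron. Whatever the mechanism, your sequence can cost about half the conversion at this loading, leaving you product for fewer cartridges. The size of the loss is known only roughly, and may differ for your compound.

Swap the two additions and put a pause between them. Add only the copper solution to the fluoride, and stir for 5 minutes at room temperature. Then add the boronate and heat as planned, keeping all your amounts. The wait costs about 3% in decay and can roughly double conversion, so try it before spending extra precursor.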